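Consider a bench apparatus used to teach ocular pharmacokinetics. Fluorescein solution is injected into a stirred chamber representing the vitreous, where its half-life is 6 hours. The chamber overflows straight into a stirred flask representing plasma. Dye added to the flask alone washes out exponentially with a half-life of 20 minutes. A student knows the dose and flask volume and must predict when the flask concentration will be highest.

Before joining two measured rates, ask whether material can be held between the compartments. In a living eye, drug leaving the vitreous may pass through another slow stage, postponing the plasma peak by many hours. Findings on this are sparse and differ among laboratories, so animal work calls for simulating both direct and delayed entry and checking with early and late blood samples.

Here, the chamber overflows straight into the flask. Whatever leaves one immediately enters the other, so the ordinary first-order input model applies, and a transit compartment would represent nothing.

Calculate the chamber rate as k1 = ln(2)/6 = 0.116 per hour and the flask rate as ke = 2.08 per hour. For dose D and flask volume V, the concentration is:

c(t) = D·k1·[exp(−k1·t) − exp(−ke·t)]/[V·(ke − k1)]

Its maximum occurs at:

Tmax = ln(ke/k1)/(ke − k1) ≈ 1.5 hours

The student should take closely spaced readings over the first three hours to confirm the peak, then a few later ones. The tail should fall with the chamber's 6-hour half-life.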